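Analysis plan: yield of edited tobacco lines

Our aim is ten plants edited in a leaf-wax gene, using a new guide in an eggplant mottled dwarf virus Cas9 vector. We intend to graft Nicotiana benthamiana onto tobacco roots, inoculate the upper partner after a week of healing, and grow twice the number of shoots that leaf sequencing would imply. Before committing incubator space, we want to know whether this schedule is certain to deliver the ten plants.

Success is not guaranteed, but this is the right starting design. With a phytoene desaturase guide applied after healing, tobacco serving as rootstock shows around triple the leaf editing of tobacco serving as scion. The same gain has not been established for other guides, so we will size the culture from our own leaves.

About four weeks after inoculation, we will measure indels in young, symptomatic tobacco leaves by amplicon sequencing. Taking that value as the plant yield would leave us short, since the edited proportion of regenerants runs at about half of it. If leaves read 25%, we will expect one edited shoot in eight and raise at least 80 instead of 40. Should we need complete knockouts, the minimum becomes 120.

Eighty shoots would give ten edited plants only on average, and some may retain virus. We will therefore genotype all target copies and run RT-PCR on the first 20–30, then divide the number of plants still needed by the usable fraction. We will proceed with tobacco as rootstock and keep spare discs in culture to cover that remainder.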